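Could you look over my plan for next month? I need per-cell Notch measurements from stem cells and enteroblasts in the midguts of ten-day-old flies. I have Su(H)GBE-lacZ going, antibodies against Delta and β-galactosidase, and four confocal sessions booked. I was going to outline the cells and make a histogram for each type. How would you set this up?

Midgut stem cells have a low level of Notch activity that Su(H)GBE-lacZ fails to register, so your stem cell histogram would mostly show noise. Request E(spl)mβ-lacZ, which generally labels them faintly and enteroblasts strongly.

Prepare that line, reporter-free flies, and reporter flies with Notch RNAi under esg-Gal4 and temperature-sensitive Gal80. Shift all adults from 18°C to 29°C for up to a week, keeping reporter dosage equal among carriers.

Add a DNA stain and esg-driven GFP. Small Delta-positive cells are your stem cells, and their Delta-negative, GFP-positive neighbours are enteroblasts. Spend your first session finding settings that resolve the faint cells, with a lower, cross-calibrated exposure if needed. Take means within eroded three-dimensional outlines, subtract the matching reporter-free median, and plot without thresholding.

RNAi should abolish the weak signal. It also eliminates bright enteroblasts, so rule out spillover by finding signal in normal stem cells away from them. Keep the comparison qualitative, because nobody should read an activity ratio from a reporter whose linearity is unestablished.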